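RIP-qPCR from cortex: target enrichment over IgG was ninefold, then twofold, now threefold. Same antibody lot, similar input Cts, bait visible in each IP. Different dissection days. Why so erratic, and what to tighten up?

My first suspect is the IgG denominator. IgG Cts are usually late and noisy, and a shift of about two cycles turns ninefold into twofold with no change in the specific IP. Recalculate all three runs as percent input, separately for bait and IgG. If bait recovery is steady while IgG moves, you have a background problem. If the target in the bait IP moves, look at tissue handling and then IP efficiency.

For background, variable myelin and debris are likely contributors in cortex. Trim white matter consistently, clear at 20,000 g for 15 minutes, and preclear on beads for 30 minutes. Use fixed bead and antibody amounts, do five timed washes, and move to a fresh tube for the last one. Try 300 mM salt if the interaction tolerates it.

For handling, delays allow RNA nicking and complex dissociation. Similar input Cts don't exclude this, because a short amplicon survives even when cut away from the binding site. Snap-freeze within a fixed few minutes, lyse with fresh RNase and protease inhibitors, and aim for an input RIN above 7. Match age, sex, region and time of day too, since binding can vary with neuronal activity.

A visible bait band can also hide severalfold differences in recovery. Quantify input, unbound and IP on an unsaturated blot, and add antibody or reduce lysate if capture varies.

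Next time, bank the tissue and process all animals together, with a two hour IP at 4 °C and one lysate run in duplicate. Disagreeing duplicates implicate the procedure, while agreeing duplicates with scattered animals point to dissection or biology. Report percent input alongside two nontarget transcripts and a known target, and spike a foreign RNA into the eluates to track extraction losses. If it remains erratic, UV crosslink the triturated tissue so you can wash harder.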